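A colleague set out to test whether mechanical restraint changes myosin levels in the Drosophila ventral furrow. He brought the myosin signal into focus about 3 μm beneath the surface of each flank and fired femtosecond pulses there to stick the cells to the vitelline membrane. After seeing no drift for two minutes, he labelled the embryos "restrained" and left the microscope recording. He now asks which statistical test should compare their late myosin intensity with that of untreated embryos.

Recordings like these come from tissue pulling against a laser-made bond whose durability depends on where the beam was focused. At the boundary between epithelium and membrane, the bond normally survives mesoderm invagination. At 2–5 μm into the tissue, it tends to resist and then give way. His late frames may therefore show freed tissue, which could hide a real effect of restraint under any statistical test. The two-minute check offers no reassurance, as lateral cells scarcely move that early anyway.

He should first reslice each full movie into kymographs across both treated sites and note when either begins moving ventrally. Only earlier frames qualify as bilaterally restrained, and these should be compared with controls of the same stage. Release times must be observed, because the effect of depth is known only from bench experience.

For the late comparison he actually wants, he should repeat the treatment at the apical surface, right against the membrane, following its curvature. Once attachment is confirmed through the measurement time, he can compare groups using one value per embryo.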